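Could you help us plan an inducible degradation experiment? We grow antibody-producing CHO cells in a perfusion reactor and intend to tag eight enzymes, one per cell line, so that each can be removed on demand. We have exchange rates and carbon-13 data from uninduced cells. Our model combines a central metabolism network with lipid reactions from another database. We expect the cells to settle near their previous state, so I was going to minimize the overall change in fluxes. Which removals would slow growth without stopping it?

Keep your assumption of minimal change, but apply it to how fast each metabolite is made. This is called MiMBl. Flux distances depend on bookkeeping: a lipid reaction entered with hundredfold smaller coefficients carries a hundredfold larger flux, so the solver protects it and disturbs other pathways. That alone can turn slow growth into predicted arrest. Production rates are the same however the equation is scaled.

First, fit your uninduced reference w using both datasets. Keep several equally good fits, because the choice can change the outcome. Express reversible reactions as nonnegative forward and reverse fluxes in w and in the stoichiometric matrix S.

Next, compute the production of every intracellular metabolite, ATP and NADH included, as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ.

For each target, assuming complete removal, close the reactions that require it. With your bounds and Sv = 0 in force, introduce nonnegative pₘ and nₘ satisfying tₘ(v) − pₘ + nₘ = tₘ(w), and minimize their sum over all metabolites.

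Several flux patterns may tie. Holding that sum at its minimum, choose among them by minimizing Σ|vᵢ − wᵢ|/|wᵢ|, skipping terms where wᵢ is zero. Never use this as the main objective, as newly opened pathways would cost nothing. The resulting biomass flux is your prediction.

Before picking targets, look for reactions flowing both ways, which creates false production, and add binary direction variables where needed. Bracket growth by minimizing and maximizing it at the best distance. Multiply a few reactions' coefficients by 100, divide their bounds and reference values by 100, and confirm that growth and distance hold steady. Finally, favor targets that look good under all your reference fits.

The scaling argument holds for any network, but biological validation is slim and rests on yeast. Measure growth in one or two tagged lines before building the rest.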